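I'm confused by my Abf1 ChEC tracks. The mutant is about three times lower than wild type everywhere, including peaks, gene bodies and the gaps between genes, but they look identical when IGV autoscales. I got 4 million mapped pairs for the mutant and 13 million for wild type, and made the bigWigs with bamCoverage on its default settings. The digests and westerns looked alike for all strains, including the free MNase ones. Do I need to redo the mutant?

No, nothing here suggests you need to redo it. By default, bamCoverage doesn't normalize for sequencing depth, and 13 million divided by 4 million is 3.25, which matches the difference you see. Autoscaling hides that factor, so the tracks look identical.

Remake all the bigWigs, including the free MNase controls, with --normalizeUsing CPM and otherwise identical settings. Adding --binSize 10 gives more detail than the default 50, and --extendReads fills in each pair if you want fragment coverage. It also helps to exclude mitochondrial DNA and the rDNA repeat, since their share of reads can vary between strains. Then select the tracks in IGV and use Group Autoscale so that they share an axis. The threefold gap should disappear.

Four million pairs is generally plenty for Abf1 in yeast. If you compare numbers of peaks, downsample the wild type to match first, because deeper libraries reveal more weak sites. To test individual sites, give DESeq2 raw counts from your replicates.

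CPM can hide a uniform change in cutting across the genome, so you would need a spike-in if that is your specific hypothesis. With similar digests, westerns and peak heights relative to background, though, your data point to Abf1 binding being largely unchanged.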